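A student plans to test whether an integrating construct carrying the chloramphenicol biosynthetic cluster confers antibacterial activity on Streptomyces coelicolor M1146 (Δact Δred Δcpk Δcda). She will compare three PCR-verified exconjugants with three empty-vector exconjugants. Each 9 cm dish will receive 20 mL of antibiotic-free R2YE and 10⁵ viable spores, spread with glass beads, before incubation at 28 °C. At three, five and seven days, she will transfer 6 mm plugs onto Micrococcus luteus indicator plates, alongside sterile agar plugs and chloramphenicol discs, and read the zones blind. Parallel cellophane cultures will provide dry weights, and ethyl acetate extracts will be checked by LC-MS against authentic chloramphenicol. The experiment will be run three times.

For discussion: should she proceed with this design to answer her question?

A spore landing on this R2YE plate will germinate, join a lawn and probably begin making most of its secondary metabolites as growth slows. My first question is whether the student could miss that period. Sampling at three, five and seven days covers a sensible range, and chloramphenicol is stable enough to accumulate in agar, so each plug retains earlier production. The construct is integrated, which makes substantial loss without selection unlikely, and antibiotic-free medium means no selective drug can travel with the plug.

Next I wonder whether the mycelium would poison itself. S. coelicolor has some intrinsic chloramphenicol resistance through efflux, and the cluster normally includes export functions. Any serious growth penalty should appear in the dry weights. Growth on cellophane is not identical to growth on bare agar, but that matters more for precise yields than for whether activity appears.

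Once transferred, the plug carries living mycelium, sucrose, salts and spent medium into contact with Micrococcus luteus. Could the indicator stall for reasons unrelated to the cluster? The host lacks its four main antibiotic pathways, sterile plugs reveal effects of the agar, and empty-vector plugs account for remaining host metabolites or nutrient competition. The mycelium may keep producing during the assay, which blurs the timing slightly but still reflects activity conferred by the construct. Meanwhile, the discs confirm that the indicator is susceptible.

Finally, I follow the compound itself. It diffuses readily through agar and partitions well into ethyl acetate, so both measurements should have access to it. LC-MS against an authentic standard can connect a zone with chloramphenicol production, or reveal production too low to inhibit growth. Three exconjugants also make it unlikely that one damaged clone would decide the outcome.

I think she should proceed as planned. The risk of a misleading result looks low, and I am fairly confident that zones specific to the cluster-bearing strains, together with chloramphenicol in their extracts, would show that the construct confers antibacterial activity.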